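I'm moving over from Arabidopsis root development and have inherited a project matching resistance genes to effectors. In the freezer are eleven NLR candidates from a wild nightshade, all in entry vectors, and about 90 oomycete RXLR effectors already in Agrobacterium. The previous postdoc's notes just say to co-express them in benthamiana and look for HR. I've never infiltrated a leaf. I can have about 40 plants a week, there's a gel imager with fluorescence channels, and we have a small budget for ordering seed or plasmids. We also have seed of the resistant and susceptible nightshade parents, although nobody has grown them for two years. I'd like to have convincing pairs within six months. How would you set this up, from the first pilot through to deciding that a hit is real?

Sow both parents now, sow benthamiana weekly, and move the NLRs into a 35S binary vector. Practise on four- to five-week-old plants with R3a plus AVR3a-KI and a GFP negative, at OD600 0.3 per strain.

Next, test every NLR and effector alone. Order nrc2/3/4 knockout seed, since many nightshade NLRs need these helpers and some activate benthamiana's without an effector. If an NLR kills wild type but spares the knockout, screen it there, co-delivering a working nightshade NRC that you've checked stays quiet with it.

Screen the nontoxic effectors in pools of three, giving about 330 combinations, or three weeks' plants with four replicates. Score blind at days three to five, recording dead-tissue fluorescence on your imager, then split positive pools.

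Believe a pair when it repeats in three independent batches, a P-loop mutant abolishes death despite accumulating, and the effector triggers HR only in the resistant parent.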